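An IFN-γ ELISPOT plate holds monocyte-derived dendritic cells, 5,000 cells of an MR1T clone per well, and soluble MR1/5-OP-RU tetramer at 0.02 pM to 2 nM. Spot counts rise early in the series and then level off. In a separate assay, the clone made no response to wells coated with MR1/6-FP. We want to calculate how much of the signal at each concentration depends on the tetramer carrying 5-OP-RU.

Let B be the count from both cell types without reagent. At dose d, 5-OP-RU wells give B + A(d) and 6-FP wells give B + C(d). Crediting all of A(d) to ligand identity assumes C(d) = 0.

Coated wells omit dendritic cell uptake, so they cannot establish that. With dendritic cells, C(d) can turn positive at high doses, although evidence covers only one clone.

Therefore, measure C(d) at every matched dose as the 6-FP coculture count minus B. Choose a dose where C(d) is indistinguishable from zero and A(d) is clear but unsaturated.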